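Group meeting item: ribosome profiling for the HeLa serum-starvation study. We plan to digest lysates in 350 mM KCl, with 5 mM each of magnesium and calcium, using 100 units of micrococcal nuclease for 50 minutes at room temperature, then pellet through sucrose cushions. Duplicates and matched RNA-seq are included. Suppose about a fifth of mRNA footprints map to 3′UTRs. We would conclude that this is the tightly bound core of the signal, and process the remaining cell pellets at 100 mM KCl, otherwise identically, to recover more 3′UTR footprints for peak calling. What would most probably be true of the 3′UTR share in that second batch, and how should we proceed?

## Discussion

What is the usual expectation? High salt strips loosely bound proteins and ribosomes from RNA. Whatever survives 350 mM KCl should be tightly bound, and 100 mM should preserve more. That predicts a larger 3′UTR share.

Could the share fall instead? Salt also acts on the enzyme. Micrococcal nuclease is less active at high ionic strength, and the plan holds dose and time fixed. So the second batch would probably be digested more thoroughly. In an incomplete digest, stretches of 3′UTR can stay attached to ribosomes or large messenger ribonucleoprotein particles. They can then pass through the cushion and contribute fragments of footprint size. A cushion does not select for monosomes.

Which account fits a fifth of all footprints? That is far above the few percent or less I would expect from ordinary HeLa profiling. If it were only a resistant core, conventional salt conditions should routinely give even more. They do not. This points toward something created by the preparation.

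Could serum starvation explain it? Reduced translation could raise the relative background, but I doubt it would put so many real ribosomes beyond stop codons. Is calcium limiting? At 5 mM, that is unlikely. Do the controls settle it? No, duplicates would repeat a digestion bias, and RNA-seq measures abundance rather than protection.

I expect the 3′UTR share to fall at 100 mM KCl, possibly to a few percent. Findings on this shift vary from lab to lab. I am fairly confident of the direction and less sure of the size or exact mechanism. I would drop the tightly bound core interpretation and hold the remaining pellets. First, split one lysate between the two salt concentrations and titrate the nuclease in each. Compare monosome conversion, fragment lengths and 3′UTR share. Call peaks as candidate binding sites only if they persist once digestion is complete.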